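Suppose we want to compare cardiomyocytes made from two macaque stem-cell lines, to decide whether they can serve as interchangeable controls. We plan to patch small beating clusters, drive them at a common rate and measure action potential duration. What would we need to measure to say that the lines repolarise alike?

Duration depends partly on starting voltage, which sets channel availability. Suppose the lines drift to different voltages between beats. Their spontaneous durations could then differ. Now assume, as is likely but unproven, that stimulation pre-empts this drift. Starting voltages would converge, and durations could too. Matching paced durations therefore cannot establish equivalence.

Such missed differences are known in certain immature human KCNH2-variant clusters, so macaque cells warrant checking. Measure spontaneous duration, take-off potential and upstroke velocity first, allowing for cycle length. Then pace near 1 Hz, report the fraction captured, and judge interchangeability from both conditions.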